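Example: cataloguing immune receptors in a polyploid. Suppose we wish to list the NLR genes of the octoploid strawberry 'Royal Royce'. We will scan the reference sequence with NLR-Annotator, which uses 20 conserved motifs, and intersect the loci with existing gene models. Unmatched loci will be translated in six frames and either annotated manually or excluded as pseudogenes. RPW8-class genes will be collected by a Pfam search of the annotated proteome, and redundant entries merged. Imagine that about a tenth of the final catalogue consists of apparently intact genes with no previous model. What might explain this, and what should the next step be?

The telling detail is that NLR-Annotator searches the genome sequence directly, so it can find loci that the original gene prediction passed over. NLRs are especially easy to miss. They occur in clusters of similar copies, often among transposons, and may be masked as repeats before prediction begins. Many are expressed weakly or only under particular conditions, leaving little transcript evidence. In an octoploid, reads that map equally well to several homoeologues weaken that evidence further.

Could the extra tenth instead be pseudogenes or duplicate entries? Motifs do persist in dead genes, but the unmatched loci have been translated and inspected, and evident pseudogenes excluded. Redundant entries have been merged, and similar genes at corresponding positions in different subgenomes are expected and count separately. A few survivors may prove inactive, since an intact reading frame does not establish function, but most would have to be misjudged to overturn the explanation. One missed gene in ten is quite plausible for this family, even in a good reference. The RPW8 search cannot have contributed to the excess, because it only retrieves proteins that already have models.

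The likeliest explanation is therefore ordinary under-annotation. These genes were present in the assembly but were overlooked by the general gene predictor.

The next step is to finalise their gene models and add them to the annotation. Use related NLR proteins and available RNA sequencing to refine start codons, stop codons and splice junctions, favouring long or uniquely mapping reads to distinguish homoeologues. Confirm the domains in each predicted protein, and compare the loci with the repeat mask to see how many were hidden by it. Keep intact genes that lack transcripts, since they may be silent in the sampled tissues. The catalogue should report all of them as newly annotated NLRs, with the supporting evidence recorded for each.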